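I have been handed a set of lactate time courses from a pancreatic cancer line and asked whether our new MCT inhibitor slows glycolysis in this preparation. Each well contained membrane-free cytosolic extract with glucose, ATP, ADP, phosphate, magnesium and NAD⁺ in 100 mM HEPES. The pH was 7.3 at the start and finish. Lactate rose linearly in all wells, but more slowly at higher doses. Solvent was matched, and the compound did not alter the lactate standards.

Lactate readings arise when glycolysis makes lactate and it reaches the liquid I sample. In intact cells, it has to cross a membrane on the way. Partial transporter inhibition can then be hidden as lactate builds up and restores efflux, while a slight drop in intracellular pH can slow glycolysis and pass for an export limit. With cells, I would compare sustained flux with measured permeability and follow intracellular pH.

These wells hold membrane-free extract, however. There is no compartment to fill and no permeability to measure, and the enzymes sat at pH 7.3. The slopes are production rates, and I can read them in the ordinary way.

I will fit a line to each well, normalise to extract protein, divide by the vehicle rate, and plot the result against dose with replicate uncertainty. A reproducible decline means that the compound slows conversion of glucose to lactate in this extract, independently of export. Responses of whole cells differ between labs, so any later claim about cultures would need checking in cultures.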